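A neuroscientist would naturally assume that a harder spin merely gives a cleaner brain extract. Yet a mouse model with loose plaques can rank first for soluble amyloid aggregates after moderate centrifugation and last after ultracentrifugation, probably because the stronger spin removes plaque fragments.

Soil scientists meet a similar difficulty after separating minerals in a dense salt solution. Washing out the salt removes organic carbon, and some soils lose more than others. In each case, preparation takes away a particular portion of the target and distorts comparisons.

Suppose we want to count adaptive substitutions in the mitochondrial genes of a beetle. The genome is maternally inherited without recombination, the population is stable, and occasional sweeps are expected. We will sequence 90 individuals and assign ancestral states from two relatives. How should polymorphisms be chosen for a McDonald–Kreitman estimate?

A frequency cutoff sorts variants much as a centrifuge sorts particles. In linked sequences, sweeps carry weakly deleterious mutations to fixation, and their trace lies above the conventional 75% ceiling. Removing it lowers the non-adaptive baseline and exaggerates adaptation. The evidence comes from simulations, so in beetles this is a suspicion to test.

Divide variants at 15% and 75%, and calculate R = non-synonymous/(synonymous + 1) for each class. Obtain WA and WS by averaging, over each class's possible copy numbers, copy number times the non-synonymous or synonymous variant count.

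If R(low) clearly exceeds R(medium) and the 15–75% estimate is positive, hitchhiking is likely: retain everything unfixed from 15% up. If those ratios agree, WA(high) exceeds WA(medium), and 2WA(high) − WA(medium) − WS(high) × R(all) is positive, beneficial mutations are competing: use 15–75%. If WA(high) is far larger but that expression isn't positive, background selection dominates regardless of the ratios, and you should consider asymptotic extrapolation.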